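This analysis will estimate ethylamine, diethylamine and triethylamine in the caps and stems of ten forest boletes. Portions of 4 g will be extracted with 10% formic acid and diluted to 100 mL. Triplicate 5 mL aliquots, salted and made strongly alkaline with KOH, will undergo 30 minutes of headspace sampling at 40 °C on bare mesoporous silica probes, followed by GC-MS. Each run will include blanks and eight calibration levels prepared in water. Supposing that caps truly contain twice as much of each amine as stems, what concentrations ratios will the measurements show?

Your ratio survives any loss that removes the same fraction from caps and stems, so what matters is whether the tissues behave differently. Formic acid converts all three amines to soluble, involatile salts, and little should remain in the solids. Excess KOH then frees them, provided it first neutralises the roughly 11 to 13 mmol of acid in each aliquot. Only part reaches the headspace and probe, but at fixed salt, temperature and time that fraction should be reproducible.

Mushroom components could hold some back. However, each vial contains extract from only 0.2 g of tissue, and strong alkali removes the positive charge that binds amines to proteins and acidic polymers. Formate and other differences from the water standards could shift absolute concentrations, but should affect both tissues similarly.

Ammonia and other volatile bases could also compete for silanols, or saturation could flatten the response. Most ammonia stays dissolved at 40 °C, and water vapour, the most abundant competitor, is much the same in every vial. Your eight levels will reveal curvature from the analytes themselves. Even reducing 2 to 1.5 would require recovery from caps to be a quarter lower than from stems, which is unlikely in such similar, dilute extracts. Fractional losses during desorption should likewise cancel.

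Expect cap-to-stem ratios close to 2:1 for ethylamine, diethylamine and triethylamine, provided both tissues fall within the quantifiable range. Spiking a cap and a stem extract would check the absolute concentrations, which are less secure than the ratios.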